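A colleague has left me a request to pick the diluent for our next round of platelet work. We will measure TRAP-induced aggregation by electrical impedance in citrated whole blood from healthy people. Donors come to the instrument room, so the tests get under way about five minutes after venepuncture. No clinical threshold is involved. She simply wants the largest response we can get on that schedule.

Added calcium only reliably boosts citrated blood once it has rested. At our five-minute mark, it leaves the TRAP response some 30% under its rested value, whereas blood in ordinary saline needs no time to reach its own. Replacing the bound calcium would therefore probably cost us signal.

I will tell her to use equal volumes of blood and plain 154 mM NaCl, reserving saline with 3 mM CaCl₂ for tests at 30–120 minutes. Since support for this reversal is limited, I will confirm it by testing a few donors both ways at five and 30 minutes.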